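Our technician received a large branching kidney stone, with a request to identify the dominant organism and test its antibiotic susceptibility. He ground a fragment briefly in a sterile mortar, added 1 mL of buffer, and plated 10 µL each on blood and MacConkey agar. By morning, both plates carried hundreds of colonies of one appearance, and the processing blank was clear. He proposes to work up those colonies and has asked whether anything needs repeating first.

Pick a well-isolated colony, subculture it if necessary, and proceed with identification and susceptibility testing. Nothing needs repeating.

The way a stone is broken up matters when very few organisms survive in it. Plating 10 µL out of 1 mL makes each colony equivalent to 100 colony-forming units per mL, so cells left inside coarse fragments can make the difference between scant growth and an empty plate. In that setting, a short bead-beating cycle is preferable to brief grinding.

These plates carry hundreds of colonies, which corresponds to tens of thousands of colony-forming units per mL. The suspension is therefore hundreds of times above the detection limit. Releasing more cells might raise the count, but the stone would still be positive, and the dominant organism is already available for testing. The clear blank gives no reason to suspect the equipment or buffer.

He should keep the original plates for the usual 48–72 hours in case slower colonies appear, and report the isolate in the normal way.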